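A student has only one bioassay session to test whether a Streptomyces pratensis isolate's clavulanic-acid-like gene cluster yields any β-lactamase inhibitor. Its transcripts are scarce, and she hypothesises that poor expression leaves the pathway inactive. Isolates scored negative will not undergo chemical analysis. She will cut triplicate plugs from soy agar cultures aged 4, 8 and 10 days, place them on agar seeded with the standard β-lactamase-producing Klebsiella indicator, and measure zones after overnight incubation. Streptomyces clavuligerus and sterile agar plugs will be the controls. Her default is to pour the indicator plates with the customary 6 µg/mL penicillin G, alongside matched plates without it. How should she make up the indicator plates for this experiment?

Because a negative result ends work on this isolate, the plates must reveal even a small amount of inhibitor. Much of the design is sound. Three culture ages guard against transient production, sterile plugs cover medium effects, and penicillin-free plates distinguish direct antibiosis from β-lactamase inhibition.

Sensitivity is less secure. S. clavuligerus is a proficient producer, so its zone will show only that abundant inhibitor is detectable. The scarce transcripts suggest that this isolate makes little or none, and those are the outcomes she must separate. Nothing but custom says that 6 µg/mL penicillin G can do so.

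A zone forms where enough β-lactamase is disabled for the remaining penicillin to stop growth. If 6 µg/mL is far below what the Klebsiella tolerates, as is likely for a resistant indicator, nearly all the enzyme must be inhibited. Closer to the inhibitory concentration, partial inhibition suffices. A weak producer could therefore give no zone on the customary plates while every control behaves perfectly, falsely confirming her hypothesis.

More penicillin should lower the detection limit, but too much will suppress the lawn. That threshold is not given for her conditions, and with one session she cannot stake everything on a single higher dose. A short series covers both risks for the cost of extra plates and plugs.

She should pour identically seeded plates at 0, 6, 20, 60 and 200 µg/mL penicillin G, with triplicate plugs of each age and both controls at every level. She should then score the isolate at the highest concentration that supports an even lawn, counting a zone that is absent or clearly smaller without penicillin as grounds for chemical analysis.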